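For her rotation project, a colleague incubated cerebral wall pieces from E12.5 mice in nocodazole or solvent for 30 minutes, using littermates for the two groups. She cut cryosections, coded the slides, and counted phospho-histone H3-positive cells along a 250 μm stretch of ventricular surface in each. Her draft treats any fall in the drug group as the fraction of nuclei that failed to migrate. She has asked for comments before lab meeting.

The blinding is good, but equal stretches may contain unequal amounts of original tissue. Nocodazole can quickly thin the wall and lengthen its apical side by about a quarter, cutting density by a fifth. Evidence from different groups is mixed, so she should check her own sections.

She should trace the surface between matched anatomical landmarks, divide treated by control length, and multiply her treated densities by that ratio, retaining its uncertainty. Only a remaining shortfall suggests impaired migration, and quantifying failed arrivals would need live tracking.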